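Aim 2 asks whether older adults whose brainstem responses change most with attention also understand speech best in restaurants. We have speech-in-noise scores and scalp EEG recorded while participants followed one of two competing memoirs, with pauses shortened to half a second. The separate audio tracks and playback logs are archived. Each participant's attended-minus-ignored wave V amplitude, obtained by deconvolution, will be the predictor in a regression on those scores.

Half-second pauses evoke large, attention-dependent cortical offset and onset responses, which deconvolution smears across zero lag and underneath wave V. Our predictor could therefore measure cortical attention. We will find silences exceeding 490 ms in each track, zero the EEG wherever either talker has one, preserve the timing, and derive both responses from that masked recording. Because evidence on the shift's size is limited, we will verify that negative-lag baselines agree before running the regression. Only passages heard both attended and ignored will contribute, since even one narrator's stories can evoke unequal responses.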